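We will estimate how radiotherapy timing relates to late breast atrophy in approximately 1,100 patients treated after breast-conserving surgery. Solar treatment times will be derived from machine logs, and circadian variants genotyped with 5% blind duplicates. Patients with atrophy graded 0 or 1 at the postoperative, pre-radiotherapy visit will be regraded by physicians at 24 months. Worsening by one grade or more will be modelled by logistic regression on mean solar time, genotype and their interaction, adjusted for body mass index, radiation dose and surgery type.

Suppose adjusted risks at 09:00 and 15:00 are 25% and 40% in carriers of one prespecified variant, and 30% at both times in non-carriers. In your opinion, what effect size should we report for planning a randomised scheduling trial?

Report a 15 percentage point lower risk with 09:00 than with 15:00 treatment in carriers, against no difference in non-carriers. The afternoon-to-morning odds ratios are 2.0 and 1.0, giving an interaction odds ratio of 2.0. Give each with its confidence interval.

A trial in carriers comparing 25% with 40% needs roughly 150 patients per arm for 80% power at two-sided 5% significance. Powering more cautiously for ten points needs roughly 350 per arm. In unselected patients, the benefit scales with carrier frequency, falling to five points if a third are carriers.

Could mild surgical tissue loss in the grade 1 patients be counted as radiation damage? That loss is recorded before radiotherapy, and only further worsening counts as an event. Surgery type is also adjusted for. To create this pattern, any later surgical change would have to fall selectively on carriers treated in the afternoon, which is implausible when appointments are booked without knowledge of genotype. Keep those patients, and plan around the 15 point estimate.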